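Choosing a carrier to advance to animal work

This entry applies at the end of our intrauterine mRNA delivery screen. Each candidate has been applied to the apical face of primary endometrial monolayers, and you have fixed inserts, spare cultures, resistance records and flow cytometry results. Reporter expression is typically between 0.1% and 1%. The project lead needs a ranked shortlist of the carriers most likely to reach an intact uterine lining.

Base the ranking on delivery to cells within the sheet. The flow winner may simply be best at transfecting unpolarized cells on top, which resistance, dextran and junction checks all miss.

1. Stain intact membranes for nuclei, ZO-1 and E-cadherin, and mount with a spacer. Compression destroys the height information you need.
2. Choose fields in advance to avoid chasing bright cells. Take confocal steps of at most 1 µm from the membrane past the highest cell, since sampling only the surface favors the wrong population.
3. Map the monolayer with the reporter switched off to prevent bias. Use nearby cells as the height reference, because membranes ripple.
4. Examine every positive in XZ and YZ. This is the decisive step. Integrated cells share the apical junctional belt and have nuclei among their neighbors'. Overlying cells lie above the belt with monolayer beneath. Log each group separately, and set apart uncertain cells and those at edges or gaps.
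5. Compute 100 × integrated positives / all integrated cells for each carrier. Repeat with uncertain cells included, and compare with the all-cell percentage, to see whether the order changes.
6. Aim for about 100 integrated positives per carrier, giving roughly ±20% relative counting precision. Close scores remain unresolved. For zero among N cells, give 300/N percent as the approximate 95% upper limit.
7. Dose unpolarized cultures too. This confirms that each carrier works and shows how susceptible such cells are.
8. Investigate extrusion before demoting anything, because a sealed sheet can expel cells after real delivery. Compare overlying numbers with and without dosing, fix earlier, and inspect apical washes. Positives found inside first and on top later suggest that the endpoint understates entry.

Submit the ranking with both tallies and the extrusion findings. Evidence for this artifact is qualitative and comes from a viral system, so let these checks decide whether it affects our carriers. Return to flow only if overlying cells contribute little. Never exclude superficial cells in deliberately stratified models, where they are the target.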